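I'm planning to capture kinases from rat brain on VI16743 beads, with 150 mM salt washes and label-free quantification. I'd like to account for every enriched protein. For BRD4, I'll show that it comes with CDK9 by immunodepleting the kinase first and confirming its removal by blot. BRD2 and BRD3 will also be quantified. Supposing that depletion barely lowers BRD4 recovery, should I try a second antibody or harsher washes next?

Both options assume that a protein with a familiar partner must have arrived on that partner. Yet a small molecule can fit pockets in unrelated protein families, and removing one target then leaves the other free to bind. If your blot shows that CDK9 is gone, persistent BRD4 may be a real target, and washing until it disappears would erase the finding.

Look at BRD2 and BRD3 next. They lack the C-terminal motif with which BRD4 recruits CDK9-cyclin T, so their enrichment over ligand-free beads would point to another route. All three are enriched by structurally unrelated kinase inhibitors, including VI16743, probably through their bromodomains, and an obvious acetyl-lysine mimic isn't required. For rat brain this is a suspicion to test.

If the trio is enriched, call them putative direct binders, even in samples containing CDK9. Then titrate a BET bromodomain inhibitor and a selective CDK9 inhibitor into separate portions of undepleted lysate. Loss with the first, and retention while the second removes CDK9, would support direct binding.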